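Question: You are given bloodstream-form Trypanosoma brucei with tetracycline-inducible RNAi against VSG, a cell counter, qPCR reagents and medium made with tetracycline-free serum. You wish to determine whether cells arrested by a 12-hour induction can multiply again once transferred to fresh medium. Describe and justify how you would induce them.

Model answer: A test of reversibility is valid only if the cause has really been removed. No transfer is perfectly clean, so any agent used well beyond its saturating dose may travel with the sample and continue to act.

Inducer accompanying these cells could maintain VSG silencing, biasing the result towards irreversibility. This is a suspected effect, but excess inducer offers no benefit to offset it.

I would use doxycycline, titrated to the minimum for full arrest. It is known empirically, though from just one line, that about 300 pg/ml suffices and still permits recovery. Tetracycline, despite binding more weakly, is the poorer choice, needing about 2 ng/ml and apparently varying more. I would compare roughly threefold steps from 0.03 to 3 ng/ml with uninduced and fully induced cultures, choosing the lowest that repeatedly gives full arrest. After the pulse and a 20 ml wash, I would measure growth and VSG mRNA for three days or more.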